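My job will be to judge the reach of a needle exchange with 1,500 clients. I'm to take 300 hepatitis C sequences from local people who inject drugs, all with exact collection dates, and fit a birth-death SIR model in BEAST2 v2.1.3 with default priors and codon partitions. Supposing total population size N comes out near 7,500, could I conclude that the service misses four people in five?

Uncertain tip dates would be most people's first objection, but mine will be exact. What bothers me is that the conclusion rests on one factor of a product. When observations mainly fix the product, an excess in one factor can hide behind a shortfall in the other. Early growth tells me about N multiplied by the per-pair transmission rate β, and I want N alone.

With these settings, N can run roughly fivefold high and β tenfold low, for reasons nobody has established. So 7,500 is also what I might get if the exchange already reached everyone. I could send outreach workers looking for 6,000 people who don't exist.

I couldn't claim a coverage gap from that fit. Nor can I just divide by five, since labs differ on whether the bias appears. I'll retain BEAST2's removal and sampling rates, where it is stronger, and cross-check N and β using approximate Bayesian computation with a tree-shape kernel, which tends to recover them better. Similar products, with higher N and lower β from BEAST2, would match the bias. Before quoting coverage, I'll simulate alignments with N set to 1,500 and to 7,500, and see whether each pipeline recovers those values.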